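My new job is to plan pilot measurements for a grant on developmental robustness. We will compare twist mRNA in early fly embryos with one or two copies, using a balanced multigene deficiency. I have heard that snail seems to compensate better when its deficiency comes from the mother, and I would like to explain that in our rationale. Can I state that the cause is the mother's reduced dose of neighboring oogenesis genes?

No, that sentence would promote a candidate to a cause. I can say outright that the snail ratio is around 0.25 higher with deficiency mothers, enough to turn partial compensation into apparently complete compensation. I can also call maternal genotype the leading explanation. But those mothers carry a balancer and their own stock background along with the missing neighbors, and any of these might be the part that matters. Mothers carrying only the balancer would help narrow it down.

For twist, a shift is something to watch for, and one extra cage is cheap. I need the deficiency supplied by each parent in turn, with deficiency males mated to the same kind of females that produce my controls. I will stain matched stages together, include genotyped two-copy siblings, and calculate R as mean one-copy over mean two-copy signal. Recovery is then 2R − 1.

If the directions disagree, both go in the proposal, with the paternal value favored pending a precise deletion. In the rationale, I will name oogenesis gene dosage as one possibility and budget for the balancer-only cross.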